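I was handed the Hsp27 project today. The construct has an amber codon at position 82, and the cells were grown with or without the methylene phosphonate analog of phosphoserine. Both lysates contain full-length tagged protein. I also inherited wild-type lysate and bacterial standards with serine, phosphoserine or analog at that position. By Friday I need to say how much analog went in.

I need a short Phos-tag run, initially 8%, 25 mA and 100–120 minutes. The pKa tempts me to expect an intermediate band, but the analog can run far above both other forms. Waiting for serine and phosphoserine to part could smear it, so I'll leave them merged. My standards must confirm the order, as precedent is thin. I'll blot the whole resolving gel, use wild type to recognize native phosphoforms, and calculate upper / (upper + lower) from the high, analog-dependent band matching its standard. If that band is fuzzy, I'll stop sooner.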